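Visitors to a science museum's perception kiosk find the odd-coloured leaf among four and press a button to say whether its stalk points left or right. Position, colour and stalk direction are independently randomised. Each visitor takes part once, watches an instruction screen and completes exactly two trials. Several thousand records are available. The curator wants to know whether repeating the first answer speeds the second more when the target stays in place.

Write the response-history contribution on trial n as −Σ R_k × b_k(d_k), summing from k = 1 to n−1, where R_k is +0.5 for repeats and −0.5 for switches, and b_k is the benefit at target separation d_k. In long sequences, older terms may carry transfer that lag one misses.

Here n = 2, so only −R_1 × b_1(d_1) exists. Switch-minus-repeat reaction time therefore estimates the entire benefit. Run the ordinary two-by-two analysis of second-trial times, crossing response repetition with position repetition, and report the interaction with its confidence interval.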